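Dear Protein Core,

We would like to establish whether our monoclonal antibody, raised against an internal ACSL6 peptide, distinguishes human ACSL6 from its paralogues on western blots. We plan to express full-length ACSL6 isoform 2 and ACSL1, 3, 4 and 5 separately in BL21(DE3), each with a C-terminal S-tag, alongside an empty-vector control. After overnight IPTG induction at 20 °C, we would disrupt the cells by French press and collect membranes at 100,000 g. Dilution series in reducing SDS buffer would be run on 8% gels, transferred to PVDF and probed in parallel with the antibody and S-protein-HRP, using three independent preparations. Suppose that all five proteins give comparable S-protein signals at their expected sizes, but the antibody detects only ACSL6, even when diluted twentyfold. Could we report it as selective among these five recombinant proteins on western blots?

Your claim rests on four blank results, so the main question is whether each paralogue reaches the blot with the relevant sequence intact. Human proteins made in E. coli can be truncated, degraded or lost during fractionation. However, a C-terminal S-tag signal at the expected size is good evidence of full-length protein, including the internal region. Comparable signals also show that similar amounts survived pelleting and transfer. Any aggregates collected with the membranes matter little, since you are comparing material that dissolved in SDS and ran at the correct position.

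The tag and detection reagents could have effects of their own. The S-tag is short, distant in sequence from an internal epitope and shared by all five proteins, so it is unlikely to create or conceal selectivity. Probing in parallel avoids both competition between probes and antigen loss through stripping. The empty-vector lane will expose binding to bacterial proteins, including the host's own acyl-CoA synthetase. Saturated HRP signals could disguise unequal loading, but your dilution series should reveal that. If ACSL6 remains visible at one twentieth of the load at which the paralogues are blank, you have a margin of roughly twentyfold or more.

Reducing SDS buffer destroys folded epitopes, and bacteria omit most mammalian modifications. Either could matter for immunoprecipitation or tissue samples, but denatured recombinant protein is exactly what your statement describes. Alternative splicing could likewise change the epitope in other ACSL6 isoforms, or the corresponding stretch in other forms of the paralogues. That limits how far the finding extends without weakening the comparison among the constructs tested. Cross-reaction with unrelated human proteins also falls outside your claim.

Given those results, I am confident you could report the antibody as selective for ACSL6 isoform 2 among these five recombinant proteins under your western blot conditions. The risk that poor expression or handling produced the apparent selectivity is low, and I would go ahead as planned.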